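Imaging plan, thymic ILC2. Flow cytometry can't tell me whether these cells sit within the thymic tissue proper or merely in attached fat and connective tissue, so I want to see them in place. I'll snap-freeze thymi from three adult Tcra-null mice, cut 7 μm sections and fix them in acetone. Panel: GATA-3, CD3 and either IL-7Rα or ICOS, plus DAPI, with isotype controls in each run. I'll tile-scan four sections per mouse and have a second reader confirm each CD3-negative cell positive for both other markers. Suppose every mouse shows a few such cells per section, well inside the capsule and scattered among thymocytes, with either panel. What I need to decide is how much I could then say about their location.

Let's start with what else could look like our cell. Early T-cell progenitors can express GATA-3 and IL-7Rα with little CD3, and neither isotypes nor a second reader would distinguish them from ILC2. With that panel alone, they could plausibly account for a few cells per section. But we also see the cells with ICOS, which is much less characteristic of those progenitors. ICOS-positive T-lineage cells should generally show CD3, especially as acetone exposes the cytoplasmic pool. We would need separate impostors to explain essentially all the cells in both panels, which is unlikely.

Next, could cells from attached fat merely appear to be inside? A 7 μm section is about one lymphocyte thick, so overlap could confuse us at the capsule or beside a septum. It won't repeatedly put cells deep among thymocytes in three mice.

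Now let's compare our thymus with the normal one we might want it to represent. Tcra-null thymocytes arrest at the double-positive stage, and without mature single-positive cells the medulla stays rudimentary. That difference doesn't cancel, because it changes the places an ILC2 could occupy. Cells that normally gather in or around the medulla could look scattered here. This matters a great deal for naming their niche, but doesn't undermine seeing them inside the organ.

So we can say that cells with an ILC2 phenotype lie within the thymic tissue proper of adult Tcra-null mice, and are not merely in attached fat or connective tissue. We can't say that they are normally cortical or evenly dispersed, or what fraction of a flow sample comes from inside. To describe their normal location, we would stain wild-type sections with the ICOS panel plus a medullary marker such as keratin 5, adding CD31 if we want their relationship to vessels.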